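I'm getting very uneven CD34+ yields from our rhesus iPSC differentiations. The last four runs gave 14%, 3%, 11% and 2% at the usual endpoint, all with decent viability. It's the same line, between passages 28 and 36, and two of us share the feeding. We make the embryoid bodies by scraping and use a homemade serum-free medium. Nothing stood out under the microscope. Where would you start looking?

I'd start with the embryoid bodies. Scraping gives variable sizes, which can change mesoderm induction without hurting viability. First, though, check the four runs against who scraped and fed, weekend timing and medium batch, because that alternating pattern may match something.

In order of likelihood, I'd look at:

- EB size and density. Standardise with an EZPassage tool, or aggregate about 3,000 cells per well in low-attachment U-bottom plates with 10 µM Y-27632 for 24 hours.
- Starting cultures. Always begin on the same day after passage, at about 70% confluence, with differentiated patches removed.
- Medium. Use single lots of albumin and BMP4, freeze single-use cytokine aliquots, and add ascorbate and monothioglycerol fresh.
- Feeding. Agree on times, volumes and how much old medium stays behind, especially during the first four days.

To separate these, split one starting culture into scraped and size-controlled EBs, with each of you making and feeding both sets using the same medium. Add an arm in a commercial base such as STEMdiff APEL 2. Photograph EBs on day 1 for sizing, and record CD34+ cells per input cell as well as percentages.

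If every arm agrees but runs still vary, suspect the starting cultures, thaw an earlier vial and check karyotype and mycoplasma.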